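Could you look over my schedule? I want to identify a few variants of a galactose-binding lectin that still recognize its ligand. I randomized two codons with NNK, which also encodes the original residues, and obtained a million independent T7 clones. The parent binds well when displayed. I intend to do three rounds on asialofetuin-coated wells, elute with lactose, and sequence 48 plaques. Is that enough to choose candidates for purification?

Yes, keep that schedule. Glycan panning needs six to eight rounds when the desired clone starts near one in a hundred million and gains only around 15-fold each time. Your two NNK codons give just 1,024 DNA combinations, however many clones you packaged. Each starts near 0.1%, so even a tenfold gain would bring a lone binder to about 10% in two rounds.

1. Apply at least 3,000 phages per variant to wells blocked with 3% BSA. Bind overnight at 4°C initially, then for two hours at 37°C in later rounds.

2. Give six washes with Tween and three without it.

3. Elute with lactose for one hour at 37°C. Titer a little, amplify the remainder, and retain some of each lysate.

4. Sequence your 48 plaques after round three. The inserts are all the same length, so gel sizing will not distinguish them.

5. Purify recurring variants and compare them with the parent in a multivalent assay.

If the parent sequence dominates, sample round two for more variety.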